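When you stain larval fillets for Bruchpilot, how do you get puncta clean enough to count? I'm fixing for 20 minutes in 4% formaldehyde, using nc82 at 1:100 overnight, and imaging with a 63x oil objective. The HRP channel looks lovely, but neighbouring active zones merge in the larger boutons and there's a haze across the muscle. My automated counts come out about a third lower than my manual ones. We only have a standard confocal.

Your undercount is probably mostly optics and segmentation, since neighbouring active zones sit near the confocal resolution limit, while the haze is more likely fixation or antibody background. I'd work in this order:

1. Reanalyse your existing stacks. Mask with a slightly dilated HRP signal, subtract background and detect 3D local maxima, using them to seed a watershed. Simple thresholding and maximum projections both fuse neighbours.
2. Image at 50 to 70 nm pixels with 0.15 to 0.2 µm steps and a pinhole of 0.7 to 1 Airy unit. Avoid saturation, scan channels sequentially to exclude HRP bleed-through, and deconvolve.
3. Compare your fix with 10 minutes in fresh 4% formaldehyde and 5 minutes in Bouin's, which often gives crisper nc82 but kills GFP fluorescence.
4. Block for an hour in 5% goat serum with 0.1% Triton, try nc82 at 1:250 alongside 1:100 at 4°C, and wash four times for 15 minutes. Use a highly cross-adsorbed secondary at 1:500. Haze in a no-primary control points to the secondary, autofluorescence or bleed-through.

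Muscle 4 Ib terminals are easiest to count, mounted facing a number 1.5 coverslip. Tune detection against five blind manual counts per genotype, then freeze the settings. If big boutons still won't resolve, report total Brp intensity per HRP area alongside the counts.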